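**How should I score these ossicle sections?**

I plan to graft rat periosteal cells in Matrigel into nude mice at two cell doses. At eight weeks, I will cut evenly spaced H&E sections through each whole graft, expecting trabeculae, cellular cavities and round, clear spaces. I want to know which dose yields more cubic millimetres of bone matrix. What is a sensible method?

**Best answer**

Those clear spaces invite misidentification, since unrelated structures can leave identical holes. In such grafts, vacuoles that are probably remnant gel can be mistaken for adipocytes, and inflammatory cells for marrow.

Either may occur in yours, but the error arises only when those features contribute to the answer. You want absolute bone volume. A hole is outside the bone matrix whether it held fat or gel, and it enters no denominator.

Use standard point counting. Place a grid randomly over coded sections, count points on bone matrix, and multiply the total by the area per point and the section spacing. Then compare the volumes between doses.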